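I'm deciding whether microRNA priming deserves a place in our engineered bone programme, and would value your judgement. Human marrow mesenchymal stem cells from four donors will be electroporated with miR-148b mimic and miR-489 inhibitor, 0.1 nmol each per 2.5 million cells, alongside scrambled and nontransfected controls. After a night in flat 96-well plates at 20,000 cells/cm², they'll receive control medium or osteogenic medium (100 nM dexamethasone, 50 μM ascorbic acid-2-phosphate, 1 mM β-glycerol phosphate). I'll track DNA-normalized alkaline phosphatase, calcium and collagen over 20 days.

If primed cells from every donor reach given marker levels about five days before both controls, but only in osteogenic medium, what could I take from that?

My first reading is that priming makes the cells respond faster to osteogenic cues, but is not enough to start differentiation by itself. Beating the scrambled control points to the sequences rather than electroporation, and beating the nontransfected cells shows a net gain. Normalizing to DNA argues against simply having more cells, and agreement across four donors makes a lucky preparation unlikely.

I do wonder about the flat plastic, since stiffness and cell shape influence osteogenesis, and you ultimately want scaffolds. Could it have manufactured the effect? The oligonucleotides go in during electroporation, before plating, so the surface does not determine delivery. All groups then share the same plastic and seeding density, so any general push towards bone applies to the controls too. For the benefit to vanish in a scaffold, the microRNAs' action would have to depend specifically on flat growth, and nothing here suggests that. The lead might well be longer or shorter in your material, but that is a normal question for the next stage and does not weaken this comparison.

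So I would keep the first reading. The miR-148b mimic and miR-489 inhibitor together sensitize these cells to osteogenic medium, bringing marker expression and matrix deposition forward by about five days. In a 20-day culture that is a useful gain, and enough to earn priming a trial in your scaffolds, with the osteogenic supplements retained.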